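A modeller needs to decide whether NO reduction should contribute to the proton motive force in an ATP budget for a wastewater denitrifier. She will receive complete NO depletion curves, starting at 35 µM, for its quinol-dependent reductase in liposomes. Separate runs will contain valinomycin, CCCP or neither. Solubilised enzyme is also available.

**1. Which ionophore's curves should feed the budget?**

She should use one that leaves the solubilised enzyme's rate unchanged at the working dose, judged against untreated and solvent-only samples. Thin evidence shows that valinomycin slows one reductase of this class in detergent and CCCP does not. Both stimulate that enzyme about equally in liposomes, so masking there is unproven and no correction factor is justified.

**2. Where should she read the slopes?**

She should find the NO concentration giving peak activity and divide the uncoupled slope by the coupled slope there. About 5 µM works for the characterised enzyme, though hers may differ. Above about 20 µM, its inhibition in liposomes is clear only when uncoupled. Opening slopes could thus erase a real contribution from her budget.

**3. What should enter the model?**

A ratio near 1 favours omitting the contribution only if both precautions were taken and the vesicles demonstrably hold a gradient. If it reproducibly exceeds 1 and controls exclude a donor-made gradient, she should enter the step as electrogenic, without inferring pumped protons.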